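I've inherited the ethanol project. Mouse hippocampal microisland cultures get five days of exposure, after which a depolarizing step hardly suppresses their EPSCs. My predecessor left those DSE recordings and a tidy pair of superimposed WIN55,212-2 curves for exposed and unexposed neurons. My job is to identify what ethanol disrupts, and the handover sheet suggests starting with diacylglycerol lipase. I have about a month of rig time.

Starting with the lipase assumes CB1 has been cleared. Has it? All I know is that it answers a very efficacious synthetic agonist. WIN can retain both its ceiling and its EC50 when the receptor scarcely supports DSE, probably in part because it needs so few receptors. I need ligands that demand more of the system.

So 2-AG comes first, since adding it myself takes the lipase out of the picture. I'll cover roughly 0.1–10 µM in exposed and unexposed sisters, expecting a control midpoint around 0.4 µM, and adjust until I have two plateaus.

Next comes THC at 0.01–1 µM. As a partial agonist, it should falter early. I must keep to one stimulus every ten seconds, or I'll weaken its effect myself. I'll rerun WIN at that pace.

For each cell, percent inhibition is 100 × (1 − EPSC with drug/EPSC before drug). Logistic fits will give me EC50s and maxima to compare. If THC's curve is too flat to fit, I'll use two-way ANOVA across matching concentrations.

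Poor 2-AG responses could also mean it is being destroyed faster. I'd then repeat a submaximal dose under 1 µM JZL184, looking for lengthened DSE as proof of block. A gap that persists would count against degradation.

I also want to know whether any defect extends to other Gi/o receptors. A1 will do, using partial agonist capadenoson at 30 nM beside cyclopentyladenosine at 10 nM.

If all three cannabinoids look normal, I'll turn to the lipase. If 2-AG and THC both lose ground, I'll call it a functional CB1 deficit. I won't claim receptors have disappeared, since that should move WIN rightward and altered coupling remains possible. Nor will I extrapolate to inhibitory terminals, which can have far more CB1.

The basis for all this is slim, and other groups' findings conflict. These side-by-side recordings are my check on whether it applies to ethanol.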